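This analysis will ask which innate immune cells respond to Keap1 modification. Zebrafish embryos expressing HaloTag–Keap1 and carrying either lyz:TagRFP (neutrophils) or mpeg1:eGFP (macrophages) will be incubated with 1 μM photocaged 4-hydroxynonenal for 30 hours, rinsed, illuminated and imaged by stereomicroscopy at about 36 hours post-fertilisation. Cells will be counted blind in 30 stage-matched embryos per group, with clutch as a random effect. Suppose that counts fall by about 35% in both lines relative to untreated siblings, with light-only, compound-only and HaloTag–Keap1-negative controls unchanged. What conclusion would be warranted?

We would conclude that Keap1-directed modification lowers both neutrophil and macrophage counts by about a third at this stage. The unchanged controls show that the effect needs the fusion protein, compound and light together, and stage matching argues against developmental delay.

The reporters can share some early myeloid cells, but they mark largely separate populations by 36 hours. Even if a fifth of the cells in one line belonged to the other lineage, a 35% loss among them would lower that line's count by only about 7%. Equal falls from one affected cell type would require nearly complete overlap, so the result will be read as a response in both lineages.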